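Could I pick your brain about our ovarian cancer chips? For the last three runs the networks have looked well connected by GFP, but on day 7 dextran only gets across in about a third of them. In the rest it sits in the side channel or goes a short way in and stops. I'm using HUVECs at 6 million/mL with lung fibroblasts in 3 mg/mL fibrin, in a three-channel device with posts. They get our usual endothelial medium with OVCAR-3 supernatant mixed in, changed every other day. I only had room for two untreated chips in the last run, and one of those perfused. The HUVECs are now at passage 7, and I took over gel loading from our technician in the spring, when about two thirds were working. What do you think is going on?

My best bet is that the vessels aren't opening into the side channels because of where the gel sits between the posts. That fits both the dye stopping at the edge and the decline since the handover.

1. Loading is the first suspect. Underfilling leaves recesses that trap air, while overfilling leaves fibrin covering the openings. Keep the mix cold, add thrombin for one or two chips at a time, and inject slowly. Ask your technician to watch, if possible.
2. Passage 7 HUVECs can connect without forming good lumens. Thaw passage 3 to 5 cells.
3. The supernatant may be too strong or depleting your medium, though two controls can't tell you. Half or more can distort vessels until they perfuse unreliably. Feed daily, limit it to about a third, and keep supplements at full strength. The limit may differ for OVCAR-3, so go lower if only treated chips fail.

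Look at GFP stacks of the post gaps in failed chips first. Hollow vessels ending short of the channel suggest an interface problem, while thin, solid cords throughout suggest cells or medium, and grossly swollen vessels suggest too much supernatant. Also retry the dextran with the opposite reservoirs emptied, since it needs a pressure difference.

Next run, compare old and young HUVECs with and without supernatant, ideally with four chips each. If the openings stay closed, seed HUVECs into the side channels around day 2 to 4 at 1 to 2 million/mL, tilting for 15 minutes per side, so they connect with the network. If controls still perfuse poorly, compare dropping supplemental VEGF and FGF after 24 hours with keeping them, since either can work.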